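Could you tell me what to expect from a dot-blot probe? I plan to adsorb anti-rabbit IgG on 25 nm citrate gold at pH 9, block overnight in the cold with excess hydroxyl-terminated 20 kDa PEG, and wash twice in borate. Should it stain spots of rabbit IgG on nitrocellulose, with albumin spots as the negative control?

You are following a protein with a large dose of a second coating, so I asked myself whether the two would fight for room. A blocker can evict an earlier layer, but it needs a stronger hold on the same surface. PEG-thiol has one, which is probably why an overnight excess can leave no detectable adsorbed antibody. Reports are mixed, so people using that reagent should measure retention, and can keep about half their input with a sulfur-terminated linker.

Your PEG, however, ends in hydroxyl groups. It has no sulfur with which to bond to gold, and is a conventional stabiliser for adsorbed conjugates.

Expect the antibody to stay on, giving red spots on rabbit IgG and little or no colour on albumin. Adsorb the unmodified antibody, block, wash and run the blot as planned.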